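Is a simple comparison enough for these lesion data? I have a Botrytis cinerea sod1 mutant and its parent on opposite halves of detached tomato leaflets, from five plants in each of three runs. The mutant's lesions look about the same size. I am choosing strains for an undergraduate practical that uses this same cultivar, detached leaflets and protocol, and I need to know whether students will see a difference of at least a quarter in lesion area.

Yes, an ordinary paired comparison will answer this.

Detached tomato causes trouble when it stands in for leaf infection generally. Mutants defective in oxidant detoxification can look almost normal there and still be impaired on attached leaves of other plants. A claim about the gene's overall importance would call for several hosts and a strain × host test, followed by burst-impaired plants to examine the cause.

Your students, however, will use the very tissue, cultivar and protocol you measured. You are predicting the outcome of that assay, so results on bean or Arabidopsis would not change the decision. Proceed with the data you have.

1. Check that the strains had matching spore concentrations, germination stages and scoring times, and that these match the class instructions.

2. Subtract droplet area from each infected area. Tabulate the fraction of inoculations that formed lesions as well, since students will notice empty sites.

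3. Average the sites for each strain within each plant, because spots on one plant are not independent replicates.

4. Divide those averages by the parent's mean for the run, then take mutant minus parent for each plant.

5. Estimate the mean difference and its 95% confidence interval, accounting for run. Plot the three runs separately to see whether they agree.

6. Compare the interval with your threshold. If it lies wholly between −0.25 and +0.25, the difference is smaller than you need. If it lies wholly below −0.25, the mutant gives a large enough reduction. If it crosses a threshold, add runs of the same assay.

Also look at the scatter among leaflets, as each student will have only a few. If the strains prove similar, accept that result and choose another pair for a visible contrast. In the handout, describe the outcome as applying to detached leaflets of this cultivar.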